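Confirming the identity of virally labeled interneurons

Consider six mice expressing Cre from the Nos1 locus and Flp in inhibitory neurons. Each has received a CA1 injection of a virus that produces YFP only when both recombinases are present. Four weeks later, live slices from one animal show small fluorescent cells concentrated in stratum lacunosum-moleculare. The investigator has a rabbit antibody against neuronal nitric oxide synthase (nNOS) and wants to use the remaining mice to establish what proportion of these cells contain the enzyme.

Detection of hippocampal nNOS depends strongly on fixation. Conventional 4% paraformaldehyde can roughly halve the count, making accurate targeting appear leaky, and shorter exposure alone is no assured remedy. Reduce concentration as well as time by fixing briefly in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. The best duration is unsettled, so pilot it beside a 4% reference. Report 100 × double-positive somata / all YFP-positive somata per animal. This is a lower bound, because some neurons stain only in their processes. Light fixation also uncovers pyramidal cell nNOS, so verify overlap in thin confocal planes.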